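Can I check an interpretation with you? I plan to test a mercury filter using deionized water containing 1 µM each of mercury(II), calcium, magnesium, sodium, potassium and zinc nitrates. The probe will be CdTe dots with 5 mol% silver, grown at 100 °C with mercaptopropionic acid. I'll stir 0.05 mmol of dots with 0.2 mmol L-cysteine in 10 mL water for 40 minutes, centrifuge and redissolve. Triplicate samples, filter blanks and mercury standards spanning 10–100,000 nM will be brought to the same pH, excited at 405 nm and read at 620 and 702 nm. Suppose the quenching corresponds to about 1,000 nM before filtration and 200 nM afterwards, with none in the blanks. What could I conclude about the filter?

My first question is whether the quenching tracks mercury in this mixture. Mercury(II) binds thiolates and telluride far more strongly than the other ions do. Sodium, potassium, calcium and magnesium at 1 µM are much too dilute to aggregate the dots appreciably. Zinc can bind their surface and alter emission, often brightening it, but it would have to account for much of the signal to mimic a fivefold fall. Since the unfiltered mixture reads the expected 1,000 nM against mercury standards, I see little room for that.

Next I wonder whether the filter changes the probe's response. Matching pH deals with the most obvious route, and the blanks argue against a leached quencher. A leached ligand could hide mercury without showing in a blank, but it would have to withhold most of it from a very strongly binding surface. I think that unlikely unless the filter sheds something like soluble thiols, in which case spiking the filtrate with mercury would be a useful check.

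Finally, dilute mercury can stick to vessels and tubing. Losing 800 nM that way during a short run seems unlikely when the feed retains its nominal concentration.

I would conclude that filtration removes about 80% of the dissolved mercury(II), from roughly 200 to 40 µg/L, in the presence of equimolar amounts of those five other cations. Both readings lie well inside your standards' range. That result applies to the volume and flow tested, and leaves open the filter's capacity, whether it also removes the other metals, and its performance in natural water.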